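A hasty reader of a Listeria typing gel would call every isolate with the 1/2b band pattern serotype 1/2b. Some strains of other serotypes, however, have gained or lost marker genes and give identical bands. Repeating the PCR only repeats the error.

Similarly, the biosensor Nb37 is read as reporting the signalling protein Gs, but also responds to activation of its relatives Gq/11. With receptors that engage both, Gs receives too much credit. Each test looked exclusive until it met a wider range of cases.

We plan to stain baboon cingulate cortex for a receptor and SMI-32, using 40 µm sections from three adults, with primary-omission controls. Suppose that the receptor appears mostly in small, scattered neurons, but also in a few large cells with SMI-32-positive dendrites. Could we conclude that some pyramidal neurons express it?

Like the bands and the sensor, SMI-32 can give a real signal from an unintended source. In macaques it labels some large multipolar neurons, probably interneurons. Their presence in baboons is only a suspicion, but they could explain every double-positive cell, suggesting pyramidal expression where none exists.

Even "putatively pyramidal" must therefore wait. Trace each cell in confocal stacks, requiring a pyramidal soma and a dominant dendrite toward the pia. Then test the receptor against neurogranin, an independent principal-cell marker, in the same area with the same protocol. True pyramidal expression should reappear. Meanwhile, write "large SMI-32-positive neurons of undetermined type".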